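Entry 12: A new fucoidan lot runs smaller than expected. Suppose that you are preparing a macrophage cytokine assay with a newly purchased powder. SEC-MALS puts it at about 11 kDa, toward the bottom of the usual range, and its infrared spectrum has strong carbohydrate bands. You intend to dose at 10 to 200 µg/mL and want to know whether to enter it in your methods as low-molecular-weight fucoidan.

Possible fault: The powder may not be fucoidan. One commercial product gives similar readings although fucose is undetectable, sulfur is nearly absent and mannitol is its only detectable sugar. Mannitol accounts for the carbohydrate bands, while the size reading remains unexplained.

Quick screen: Before dosing, inspect the dry powder's ATR-FTIR spectrum at 1210–1260 cm⁻¹. If the sulfate band is missing, shelve the lot. If it is present, keep testing, because glucose-rich products can show it too.

Confirmation: Heat 10 mg in 2 M trifluoroacetic acid for 2 hours at 120 °C. Dry, redissolve and profile the sugars by anion-exchange chromatography (HPAEC-PAD), including a mannitol standard. Obtain carbon and sulfur by combustion, or trace sulfur by ICP-OES. Calculate sulfates per sugar as 2.25 × (%S/%C), treating residues as six-carbon and all sulfur as bound sulfate. Fucose-rich Undaria pinnatifida material has around 40% fucose and close to one sulfate per sugar.

Action: Write "fucoidan" and start the cytokine assay only if fucose is a major sugar and sulfate is substantial. Otherwise, order a replacement.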